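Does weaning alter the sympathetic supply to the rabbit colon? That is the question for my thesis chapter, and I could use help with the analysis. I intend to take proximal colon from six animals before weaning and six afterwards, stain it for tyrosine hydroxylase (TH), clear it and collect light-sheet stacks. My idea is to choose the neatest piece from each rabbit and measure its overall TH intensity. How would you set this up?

Choose your regions from the reconstructed wall, because a neat appearance is weak assurance. In neonatal mouse ileum, cleared pieces that look undamaged can lack outer wall and myenteric plexus, and incoming axon bundles fluoresce intensely. That knowledge comes from images, without a measured effect on TH. Rabbit colon is untested, so treat its integrity as something to inspect.

1. Record autofluorescence alongside TH, and use it to render every piece's surface in 3D.
2. Search for patches where the muscle ends and the submucosal plexus is uncovered.
3. Follow the coat through orthogonal autofluorescence slices at each suspect patch. Rabbit proximal colon is naturally pouched and banded. Expect continuous muscle across a normal thin area, which you should keep, and an interrupted coat at a true gap, which you should exclude.
4. From regions with both plexuses complete, remove incoming bundles, mucosa and gut contents.

Compare the two ages on summed TH divided by the remaining wall volume, sampling the same position relative to the muscle bands in all twelve rabbits.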